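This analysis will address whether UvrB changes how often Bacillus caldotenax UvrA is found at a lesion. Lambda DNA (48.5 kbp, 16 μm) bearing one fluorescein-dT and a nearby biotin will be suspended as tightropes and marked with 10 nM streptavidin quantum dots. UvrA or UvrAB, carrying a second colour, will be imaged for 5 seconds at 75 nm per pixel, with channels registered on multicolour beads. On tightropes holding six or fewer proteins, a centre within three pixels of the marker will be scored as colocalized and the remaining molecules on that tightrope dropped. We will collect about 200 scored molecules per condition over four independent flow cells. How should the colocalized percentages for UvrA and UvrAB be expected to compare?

Picture a UvrA dimer arriving at your tightrope. It binds ordinary DNA, lingers and leaves, staying longer if it meets the fluorescein. With UvrB, it can slide more readily, inspect more DNA per visit and engage the lesion through UvrB's hairpin. Your five-second movie samples where those encounters have left it.

It could land beside the marker by chance. Your window spans about 450 nm of 16 μm, or roughly 3% per protein. With six proteins, the chance of at least one overlap is about 16%, and dropping the others after a hit inflates the score somewhat. That is near the worst case, however, and sparser tightropes give much less. Chance could explain a weak signal, but hardly several tens of percent, and it should affect both conditions similarly at matched loading.

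The other possibility is that UvrA loads UvrB and departs before you look, lowering UvrA occupancy despite successful recognition. To reverse the comparison, that handoff would have to outpace the improved delivery and leave UvrB blocking most lesions. These are thermophile proteins, so at ordinary microscope temperatures handoff should be slow, and free UvrA can keep arriving. It would matter more with heating or a long wait after washing out protein.

Assuming room temperature and ATP, I would expect both percentages to exceed chance, with UvrAB moderately higher than UvrA alone. Keep the label on UvrA in both conditions, match loading and incubation times, and obtain your baseline by applying the same scoring rule to mock marker positions.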